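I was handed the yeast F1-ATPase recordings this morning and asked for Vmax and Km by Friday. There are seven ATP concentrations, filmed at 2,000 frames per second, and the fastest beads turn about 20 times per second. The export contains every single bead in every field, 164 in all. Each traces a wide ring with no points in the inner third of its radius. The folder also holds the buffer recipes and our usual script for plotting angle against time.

Can I use the script as it stands? I would worry if the rings had been picked from a larger crowd of blobs. Blobs can be real rotors, and the tidy rings can be the slow ones, so that choice can pull Vmax down without disturbing Km or the fit. I would also worry if points strayed near the orbit centers, because false crossings make the angle count lose turns. Those are the circumstances that call for selecting and measuring beads by their directional power spectra.

Neither applies here. The export covers every bead, and all of them have empty centers. No hidden population has been left out, and the angle is well defined in every frame. Even the fastest beads give about 100 frames per turn, so unwrapping is safe.

I will use the script. It will fit each orbit's center, calculate the angle with atan2, unwrap it, and divide the slope during steady rotation by 2π. Then I will average the speeds at each concentration, fit v = Vmax[ATP]/(Km + [ATP]), and send both parameters with their confidence intervals.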